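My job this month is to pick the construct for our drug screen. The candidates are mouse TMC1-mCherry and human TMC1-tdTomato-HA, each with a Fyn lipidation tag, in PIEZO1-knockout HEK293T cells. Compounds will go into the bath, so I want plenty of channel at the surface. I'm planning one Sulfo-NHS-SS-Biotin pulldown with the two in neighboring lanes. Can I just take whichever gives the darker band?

No, that would stack the contest. The human construct labels well, whereas the mouse one labels weakly in these cells despite reaching the surface and producing currents. Its lysines may be out of reach, though that rests on predicted structures.

I'll pair each candidate with its Fyn-free, internally retained version and measure confocal Manders overlap with EGFP-CAAX. Then I'll blot isolated plasma membranes, looking for an increase over each control, which will give some signal too. If mouse TMC1 passes both checks, it stays on my shortlist however pale its pulldown.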